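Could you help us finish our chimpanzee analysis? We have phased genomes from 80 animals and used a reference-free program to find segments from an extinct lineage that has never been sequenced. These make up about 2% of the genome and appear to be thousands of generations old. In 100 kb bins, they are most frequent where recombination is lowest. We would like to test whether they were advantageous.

Calling them advantageous now could confuse visibility with fitness. Low recombination preserves longer segments, which programs detect more readily, and averaging across animals retains that bias.

First, add two other callers and vary the posterior cutoffs. Next, take maximal overlap Haar wavelet coefficients of the evenly gridded maps. Correlate them scale by scale, between callers and then against recombination. Maps may match poorly at 100 kb and well only above several megabases, although you must establish that range for chimpanzees. Interpret only results stable across callers and cutoffs, and regard negative fine-scale correlations as possible shared artifacts.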